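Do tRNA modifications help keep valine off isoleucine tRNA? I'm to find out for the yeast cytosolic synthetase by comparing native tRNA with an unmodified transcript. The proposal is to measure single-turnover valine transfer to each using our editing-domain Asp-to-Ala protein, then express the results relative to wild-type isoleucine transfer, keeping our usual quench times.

I can't treat this protein as wild type minus editing. Its steady-state isoleucine charging runs three to four times slower. That doesn't tell me whether transfer slows, but if it does, I could mistake the mutation's effect for protection against valine.

For each tRNA, I'll measure isoleucine transfer by both proteins, increasing the mutant until its rate stops climbing and sampling longer if it still lags. Then I'll calculate valine over isoleucine using only mutant rates, and judge the modifications by whether that ratio differs between native tRNA and transcript.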